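Dear colleague,

A linker meant only to tether a peptide to the protein 14-3-3 can end up lying backwards in the protein's binding groove. The kinase supplied to phosphorylate the peptide probably phosphorylates a serine in the linker too, and a blurry crystallographic map lets that pass for the intended complex.

Chemists meet something similar when they strip a protecting group with hydrochloric acid. On a very electron-rich ring, bromine can be lost or swapped for chlorine, probably because acid reverses the bromination. Proton NMR can miss the chlorinated product. Both reagents do a second job, whose product resembles the first. Now to your plan.

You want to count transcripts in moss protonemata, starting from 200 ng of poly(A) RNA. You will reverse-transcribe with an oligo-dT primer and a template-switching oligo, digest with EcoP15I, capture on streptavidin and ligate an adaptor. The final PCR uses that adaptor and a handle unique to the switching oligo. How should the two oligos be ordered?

You are trusting a catalyst to act at one kind of site, but catalysts act wherever the chemistry allows. Your kinase is reverse transcriptase, and your linker is the primer. The enzyme may copy the primer to its free 5′ end and switch templates there, making something that is captured and amplified like a tag. That explanation is untested, but a plain primer can yield byproducts containing its own sequence, which take reads from real transcripts.

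You could not deduce the remedy from my examples. Put 5′ biotin-TEG on the oligo-dT primer as well as on the switching oligo. It suppresses these byproducts, though the evidence is thin and the size of the benefit unknown. Poly(A)-end fragments will now bind the beads, but without the handle they should not amplify exponentially. Use about 1.2 µM of each oligo, and count primer-containing reads, in both orientations, in an unfiltered pilot.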